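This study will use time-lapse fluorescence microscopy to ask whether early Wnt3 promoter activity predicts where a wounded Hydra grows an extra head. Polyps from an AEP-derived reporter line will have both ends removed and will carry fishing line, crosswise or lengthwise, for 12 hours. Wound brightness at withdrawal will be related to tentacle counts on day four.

We will first establish that there are heads to predict. Basel, 105 and AEP all induce Wnt genes, but only the first two form ectopic heads, so brightness alone will be read as a wound response. Because strain evidence is limited to crosswise wounds, we will pilot the parental stock beside Basel in both orientations. Lengthwise animals will lose their oral half at 12 hours, since its regenerating end suppresses aboral heads. If only Basel responds by day four, we will drop the reporter regression and study head formation in Basel.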